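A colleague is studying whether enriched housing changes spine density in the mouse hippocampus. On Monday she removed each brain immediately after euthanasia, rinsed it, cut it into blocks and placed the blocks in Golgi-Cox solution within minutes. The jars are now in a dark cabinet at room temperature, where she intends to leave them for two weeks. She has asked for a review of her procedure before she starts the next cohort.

Her procedure is appropriate, and she should continue with it. Incubation temperature becomes a serious concern with post-mortem brain that was frozen unfixed and later thawed. Such tissue digests itself rapidly in the warmth, probably ahead of the stain, and calls for about a month in an ice-water bath.

Her blocks went from the animal into the solution within minutes. They had no freezing, thawing or long post-mortem delay, and they are the kind of material for which the ordinary protocol works well. Cooling has no established benefit for them, and it would slow filling and might leave distal dendrites unstained.

She can proceed as follows.

1. She should keep using her standard mixture of about 1% each of mercuric chloride, potassium dichromate and potassium chromate, handling it in a fume hood and collecting the waste.
2. The solution should be renewed after the first day, and the jars kept dark at room temperature for the planned two weeks.
3. The blocks then go into 30% sucrose for about three days.
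4. She should cut sections 100 to 200 µm thick, develop them in ammonia and treat them with sodium thiosulfate. They can then be rinsed, dehydrated, cleared and mounted.
5. Before measuring, she should check a few sections for evenly filled dendrites and distinct spines, taking care not to trace stained vessels.
6. With the slides coded, she should count spines per unit length on comparable dendritic segments from the same hippocampal layer.
7. She should average the measurements within each mouse and compare the housing groups with the animal as the unit of analysis.

Both groups should share solution batches and incubation times, so that processing differences cannot be mistaken for an effect of housing. The next cohort can follow the same schedule.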